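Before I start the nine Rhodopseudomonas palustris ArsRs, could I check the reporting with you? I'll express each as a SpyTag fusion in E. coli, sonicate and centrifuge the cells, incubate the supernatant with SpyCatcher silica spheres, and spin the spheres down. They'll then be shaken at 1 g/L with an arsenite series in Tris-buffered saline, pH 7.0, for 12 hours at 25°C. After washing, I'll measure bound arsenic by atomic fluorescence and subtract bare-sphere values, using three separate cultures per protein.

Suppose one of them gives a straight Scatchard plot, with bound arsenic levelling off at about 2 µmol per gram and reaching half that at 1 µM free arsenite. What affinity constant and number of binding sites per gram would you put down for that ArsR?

Your straight Scatchard plot is consistent with one class of independent sites, so the plateau gives the capacity and the free concentration at half saturation gives the dissociation constant. Using free arsenite matters here, because 1 g/L of spheres supplies 2 µM sites and will noticeably deplete the solution.

Since you capture from crude lysate, I would consider whether host proteins or thiols come along and bind arsenite, which spheres never exposed to lysate would not correct for. To matter, they would have to supply a sizeable share of 2 µmol of sites per gram, equivalent to tens of milligrams of a small protein per gram, with micromolar affinity. SpyCatcher capture is selective and covalent, most adsorbed host proteins lack suitable cysteine clusters, and soluble glutathione largely leaves with the supernatant. A substantial second population with a different affinity would also tend to bend your plot. Spheres exposed to lysate lacking the fusion would be an easy check, but I would not expect them to change the result.

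Loss during washing is also unlikely to matter much, since thiolate-bound arsenite should survive brief rinses, and a constant fractional loss would leave the half-saturation point unchanged.

I would put down an affinity constant of Ka = 1 × 10⁶ M⁻¹, corresponding to Kd = 1 µM, and about 2 µmol of binding sites per gram of spheres. That is roughly 1.2 × 10¹⁸ sites, or 150 µg of arsenic, per gram. Label these as values for immobilized ArsR at pH 7.0 and 25 °C.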